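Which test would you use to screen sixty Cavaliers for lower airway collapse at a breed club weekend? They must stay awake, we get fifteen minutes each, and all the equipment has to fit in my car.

I'd record tidal breathing with a facemask, pneumotachograph and laptop, alongside cough history and auscultation. Plot flow and volume against time, keeping loops secondary. Severe collapse can cause fast emptying then a long, low-flow tail, which moves little air, so loops may show no scooping.

Allow five minutes for examination and settling, five for recording ten quiet breaths, and five for cleaning. Provisionally flag dogs whose post-peak flow stays below 25% of peak for over 14% of expiratory time, excluding leaks and pauses. Note murmurs and upper airway noise, since mitral disease and brachycephalic obstruction complicate interpretation in Cavaliers.

Treat it as unvalidated triage, which won't exclude or locate collapse. Refer suspects, ideally with some apparent normals, for fluoroscopy or bronchoscopy.

Whole-body plethysmography is better for dogs that refuse masks, if you can borrow a chamber that fits your car, but settling takes longer.

Sixty dogs means fifteen hours, so bring a helper and several mask sizes, and book a cool, quiet room to limit panting.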